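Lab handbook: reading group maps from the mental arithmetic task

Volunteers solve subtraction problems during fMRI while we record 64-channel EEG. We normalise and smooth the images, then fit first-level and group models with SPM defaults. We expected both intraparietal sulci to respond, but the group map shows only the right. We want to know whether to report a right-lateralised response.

First establish whether the left sulcus was tested. EEG equipment, probably the cables, can darken images locally. SPM keeps only voxels exceeding 80% of global mean intensity in every volume.

1. Overlay the group and all first-level masks on the anatomy, and calculate each sulcus's coverage. One volunteer's hole removes those voxels for everyone, whatever the statistical threshold.
2. Compare holes with mean functional images and cable routes, because dim cortex may retain signal.
3. If it does, average the volunteers' normalised, smoothed means, M, to obtain G. Multiply each volunteer's smoothed volumes by G / M, guarding against near-zero denominators, and refit both levels.
4. Recheck coverage, because shared darkening survives rescaling. For remaining holes, lower the intensity threshold and supply an explicit brain mask.
5. Regress activation on regional 1 − M / G, because evidence for this correction is thin. A relationship suggests lingering artefact, while a small-sample null reassures only modestly.
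6. Compare temporal signal-to-noise ratio between hemispheres, since rescaling cannot improve it. Then test left against right with matched coverage, or report unrecoverable cortex as not assessable.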